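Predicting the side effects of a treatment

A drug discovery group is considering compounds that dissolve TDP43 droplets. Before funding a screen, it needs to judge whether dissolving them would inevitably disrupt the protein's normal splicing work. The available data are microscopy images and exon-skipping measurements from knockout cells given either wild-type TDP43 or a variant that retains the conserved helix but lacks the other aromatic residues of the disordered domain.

This variant exaggerates the risk. Even with the helix present, splicing suffers from losing two flanking tryptophans, which aid exon skipping but are unnecessary for droplets. Test aromatic types separately and choose the smallest change that stops condensation. For TDP43, convert only the C-terminal disordered segments' phenylalanines to serine, confirm the loss of droplets, and compare skipping with wild type at equal expression. Expect most activity to remain, which argues against an inevitable splicing cost. The evidence comes from one cell line, so compounds still need testing in neurons.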